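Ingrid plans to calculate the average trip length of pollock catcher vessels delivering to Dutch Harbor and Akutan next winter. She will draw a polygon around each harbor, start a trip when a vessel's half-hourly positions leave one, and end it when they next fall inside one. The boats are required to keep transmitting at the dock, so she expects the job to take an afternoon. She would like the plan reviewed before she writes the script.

The weak point is the assumption that every delivery leaves a position in the harbor. Despite the requirement, roughly an eighth of pollock trips can be missing an in-port record at their start or finish. Whenever Ingrid's script overlooks a call, it will report two trips and the intervening stay as one voyage, inflating her average.

Her main addition should be a search for unrecorded calls. For successive positions, she should examine distance from port, speed and elapsed time. A long silence near Akutan with little net movement is a candidate. Each port needs its own thresholds, and any floating processor needs its own zone.

She should then supply missing end ports from landing receipts, verifying dates and rejecting impossible journeys. Finally, she should add travel to the dock, by linear extrapolation for small zones or by mean gap-free transit times, per port and direction, for large ones.

This yields durations broadly consistent with observers' across the fleet, although its advantage over plain polygons is unmeasured. She should build these steps in before averaging.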